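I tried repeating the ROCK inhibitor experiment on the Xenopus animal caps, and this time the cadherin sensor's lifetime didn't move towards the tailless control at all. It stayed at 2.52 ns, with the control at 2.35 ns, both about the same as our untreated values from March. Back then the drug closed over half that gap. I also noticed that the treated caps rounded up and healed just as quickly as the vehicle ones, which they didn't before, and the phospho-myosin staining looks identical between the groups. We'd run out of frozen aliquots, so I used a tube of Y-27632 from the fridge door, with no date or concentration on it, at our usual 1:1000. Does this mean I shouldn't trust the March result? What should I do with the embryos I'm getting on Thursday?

No, this doesn't undermine March. Unchanged phospho-myosin and normal healing say that ROCK wasn't inhibited, so the sensor had no reason to move. The unlabelled tube was probably too dilute, degraded or not what you thought. Reproducing both baseline lifetimes is actually reassuring.

Get fresh Y-27632, or borrow a recently validated aliquot. Make the stock in water at the concentration in your March notes and freeze dated, single-use aliquots. Check the final dose, since 1:1000 from a 10 mM stock gives only 10 µM, and Xenopus explants are often treated with around 50 µM.

On Thursday, run sensor and tailless caps from the same clutch, each with vehicle and fresh drug, using March's stage and timing. Aim for eight to ten caps per group. Cut a few spare caps first and confirm that the drug slows rounding before you commit to imaging, then fix some for phospho-myosin. You should see the sensor fall to about 2.43 ns or below while tailless stays put.

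If the drug can't arrive in time, use 50 to 100 µM para-aminoblebbistatin, judging it by healing because it doesn't act through myosin phosphorylation. I'd only revisit March if fresh Y-27632 clearly lowers phospho-myosin and the lifetime still doesn't move.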